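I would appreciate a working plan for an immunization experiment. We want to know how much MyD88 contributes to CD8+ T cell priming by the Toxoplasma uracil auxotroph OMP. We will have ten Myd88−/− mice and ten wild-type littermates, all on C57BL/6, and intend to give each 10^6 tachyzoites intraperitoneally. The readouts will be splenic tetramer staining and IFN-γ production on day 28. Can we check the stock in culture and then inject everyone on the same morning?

Yes, you can. C57BL/6 mice lacking MyD88 survive that intraperitoneal dose of OMP, as do wild-type mice, so a day 28 harvest is reasonable.

The genotype is what settles it. In Rag1−/− mice of the same background, the identical inoculum multiplies without losing its uracil requirement and kills in two to three weeks. Culture gives no warning of that, so an uncharacterized combination of auxotroph and immunodeficient host first needs about four mutants and four wild-type controls, followed beyond day 21 with humane endpoints. Your strain, dose, route, genotype and background match a combination known to be tolerated, and you have no need to spend those extra animals.

Here is how I would proceed.

1. Confirm the genotypes, and balance age and sex between the groups.
2. Wash a sample of the parasites to remove carried-over uracil. Put it on fibroblasts for three days, with 300 µM uracil in one set of wells and none in the other.
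3. Read the cultures. Growth only in supplemented wells is the result you want. Growth without uracil points to reversion or wild-type contamination, in which case you should replace the stock and test the replacement.
4. On injection day, harvest fresh tachyzoites from the accepted stock, wash them, and resuspend them in sterile PBS. Count them and use the same preparation for both groups.
5. Inject 10^6 per mouse promptly, alternating genotypes so that time on the bench affects both groups equally.
6. Carry out the routine welfare checks in your approved animal protocol.
7. Collect spleens on day 28 and process the genotypes together. Compare tetramer-positive CD8+ T cell numbers and IFN-γ responses, treating each mouse as one replicate.

Once the stock passes its culture check, go ahead and inject all twenty that morning.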